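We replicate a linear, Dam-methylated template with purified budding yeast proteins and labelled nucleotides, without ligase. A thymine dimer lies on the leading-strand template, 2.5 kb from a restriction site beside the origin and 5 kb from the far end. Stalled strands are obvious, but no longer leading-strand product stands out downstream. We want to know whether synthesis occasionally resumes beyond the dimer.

Resumption leaves a single-stranded gap, where duplex-specific enzymes cannot cut. Lagging-strand daughters can also survive cutting 20 nucleotides downstream, whereas restart gaps can exceed 85. Therefore, stagger three sites from 20 to 85 nucleotides. These distances rest on limited evidence, so compare one, two and three enzymes.

Cut beside the origin, isolate full-length DNA, digest with DpnI and each combination, and run native then denaturing gels. Both daughter types are duplex far downstream, so only their strands distinguish them. Choose the shortest window that removes Okazaki fragments but retains strands of 2.5 kb and nearly 5 kb.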